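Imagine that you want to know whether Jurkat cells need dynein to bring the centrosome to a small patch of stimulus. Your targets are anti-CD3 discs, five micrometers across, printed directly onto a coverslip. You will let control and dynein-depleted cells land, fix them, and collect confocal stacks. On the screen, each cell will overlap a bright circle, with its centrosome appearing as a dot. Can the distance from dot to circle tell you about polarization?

Those circles are printed on the glass, and that settles where the stimulus is. From above, they look much like antibody-coated beads, and with beads I would stop you here. Jurkat cells can engulf an anti-CD3 bead, so a centrosome beside it may simply be beside something the cell has taken in. That is why we normally give these cells a flat surface.

You already have one. A cell cannot swallow a coverslip, so the printed disc marks a surface contact, and the distance means what you hoped it would.

Go ahead and measure in three dimensions, since a centrosome at the top of a cell can appear directly over the disc in a projection. Take random fields and score every cell on a disc, at least seventy per group. Look in both side views for a centrosome that is centered and down at the contact, and take any numerical cutoff from cells on a non-activating adhesive coating. If fewer depleted cells meet that standard, with cell height taken into account, read the result as impaired polarization.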